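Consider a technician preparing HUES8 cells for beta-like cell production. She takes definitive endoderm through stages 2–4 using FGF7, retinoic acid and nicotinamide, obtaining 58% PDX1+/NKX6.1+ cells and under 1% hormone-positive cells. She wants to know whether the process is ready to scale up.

**Do these numbers establish readiness?**

Neither does. With BMP uninhibited, double-positive cells may themselves express intestinal genes and produce very few endocrine cells.

**What should she measure?**

She should co-stain CDX2, PDX1 and NKX6.1, then divide triple-positives by all PDX1+/NKX6.1+ cells. If that share is high, she should try Noggin at 50 ng/mL during stages 2–4.

**Would low CDX2 settle it?**

It would not. Early, brief LDN193189 lowers CDX2 too, without sustained Noggin's endocrine improvement. Evidence is sparse, so she must compare C-peptide+/NKX6.1+ yields against her original process.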